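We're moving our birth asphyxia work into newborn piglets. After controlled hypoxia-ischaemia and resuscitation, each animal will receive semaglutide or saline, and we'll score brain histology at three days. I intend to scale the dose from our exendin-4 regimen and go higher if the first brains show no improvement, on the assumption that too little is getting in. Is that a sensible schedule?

Plan to go downwards too. In injured newborn mice, semaglutide can produce sustained, sometimes fatal hypoglycaemia at a dose tolerated with exendin-4. That probably hides protection, and escalation could worsen it.

Whether piglets respond likewise needs checking. Measure their glucose after injury, before injection, then at least at 30 minutes, 2 hours and 24 hours, and log deaths by group. If it falls, supplement and confirm recovery. Retest original and lower doses against saline, each with and without routine glucose support. Agree piglet doses and rescue thresholds with your veterinarian.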